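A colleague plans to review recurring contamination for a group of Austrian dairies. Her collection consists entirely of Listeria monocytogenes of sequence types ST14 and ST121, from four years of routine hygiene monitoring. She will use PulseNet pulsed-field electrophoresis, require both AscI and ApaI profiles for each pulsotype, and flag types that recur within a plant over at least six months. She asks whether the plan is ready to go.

Every isolate here is L. monocytogenes from Austrian dairies, and those organisms type with both enzymes. That settles the main question about her inclusion rule.

Requiring two profiles does cause trouble with some L. innocua from the same setting. ST1597 and most ST603 give good AscI patterns but no usable ApaI pattern, and they include abundant types that recur for years. Discarding them understates persistence, so a collection containing them calls for a controlled repeat digest and, if the failure holds, a first attempt at typing by AscI. Her collection contains none of them, and she has no reason to give up the information from the second enzyme.

She can cluster the patterns by Dice similarity and UPGMA with 1.5% position tolerance, counting only indistinguishable patterns as identical. An occasional poor lane should simply be repeated. Six months is a reasonable working threshold, provided her report acknowledges that reintroduction can also make a type recur. The plan is sound, and she should proceed with two-enzyme pulsotypes as written.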